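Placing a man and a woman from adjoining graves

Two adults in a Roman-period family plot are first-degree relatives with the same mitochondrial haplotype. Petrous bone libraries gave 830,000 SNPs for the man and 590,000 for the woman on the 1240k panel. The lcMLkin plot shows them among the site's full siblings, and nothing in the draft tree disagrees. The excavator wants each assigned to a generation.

A son shares one chromosome copy with his mother throughout the autosomes, whereas siblings share zero, one or two in long blocks. lcMLkin reduces this pattern to genome-wide estimates and can cluster a mother and son with siblings, even beyond 500,000 SNPs each. How commonly this happens is unknown, so inspect the pattern even when the tree fits.

1. Run ancIBD after separate GLIMPSE imputations, and chart segment count against total length for segments exceeding 12 cM. Expect nearly complete sharing in few pieces for mother and son, or roughly 75% in more pieces for siblings.

2. Chart the pseudo-haploid mismatch rate p in 1 Mb windows, merging them until sqrt(p(1−p)/n), with n overlapping SNPs, is well below a quarter of the unrelated rate b. Mother and son remain around 0.75b. Siblings also have extended stretches at b and 0.5b. Compare secure, similarly covered pairs.

3. Follow the checks if they agree, and otherwise report only first-degree kinship. If she is his mother, she should be unrelated to his paternal relatives, barring inbreeding.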